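Packing RNA into the tiny vesicles that cells secrete is one way to prepare it for delivery. Researchers drive DNA into stem cells with electrical pulses, then collect what the cells release. RNA content can peak early and slide, possibly as the pulses' effects wear off, so late vesicles give a poor account of how well loading worked. The difficulty applies to any temporary response: its aftermath can be mistaken for the response itself.

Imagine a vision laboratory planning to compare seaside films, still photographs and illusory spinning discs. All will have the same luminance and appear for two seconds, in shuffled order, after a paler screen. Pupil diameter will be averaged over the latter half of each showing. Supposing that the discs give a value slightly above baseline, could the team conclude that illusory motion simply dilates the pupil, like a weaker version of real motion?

Between trigger and measurement lies an unexamined stretch, long enough for a change to occur and be undone. The discs stand in for the pulses, and the scored second for the late vesicles. Pupils add a twist, because recovery can carry them beyond their starting size. They can constrict to illusions, turn around near one second and finish wider, while films produce continued dilation. Two initially opposite reactions would then appear to differ only in strength.

The team could claim only that pupils were wider late in viewing. To say more, it needs the first second, often dismissed as light reflex although categories can part at 350–500 ms. It should average the change from baseline over the entire showing, publish the traces, and look for a negative slope at roughly 400–650 ms. Whether such a dip reflects perception remains unsettled. Testing that requires physically similar discs that do not seem to spin, and ratings collected afterwards to compare viewers who did and did not see the same disc move.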